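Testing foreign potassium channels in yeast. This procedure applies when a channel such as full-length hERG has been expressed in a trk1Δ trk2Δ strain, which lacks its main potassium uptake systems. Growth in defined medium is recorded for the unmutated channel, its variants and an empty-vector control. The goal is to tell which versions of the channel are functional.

1. Plan on about 5–10 mM KCl for hERG. The 1 mM or less used for efficient uptake proteins leaves active and inactive channels equally unable to support growth.
2. Titrate unmutated channel and empty vector from 0 to 100 mM in your assay medium, sampling closely around 5–20 mM. Laboratories disagree on rescue, so verify it locally.
3. Select just below the concentration that lets empty vector grow, because a weak uptake route helps only near that threshold.
4. Raise potassium if neither control grows, and lower it if both do, since scoring requires them to differ.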